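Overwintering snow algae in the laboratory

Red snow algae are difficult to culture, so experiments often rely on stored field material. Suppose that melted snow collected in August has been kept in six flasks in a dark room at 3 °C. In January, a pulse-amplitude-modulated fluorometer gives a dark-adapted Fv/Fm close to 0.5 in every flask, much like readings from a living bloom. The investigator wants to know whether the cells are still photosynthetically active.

It is customary to take a field-like Fv/Fm as proof of activity, but the ratio gives only the potential efficiency of whatever photosystem II still fluoresces. It can persist after electron transport becomes undetectable.

Run a rapid light curve on each sample, raising the irradiance E in 20-second steps to a level that saturates fresh cells. From the fluorescence before (F) and during (Fm′) each saturating pulse, calculate relative electron transport as 0.5 × E × (Fm′ − F)/Fm′. Call the cells active only if transport is measurable. Without a curve, report only that variable fluorescence persists.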